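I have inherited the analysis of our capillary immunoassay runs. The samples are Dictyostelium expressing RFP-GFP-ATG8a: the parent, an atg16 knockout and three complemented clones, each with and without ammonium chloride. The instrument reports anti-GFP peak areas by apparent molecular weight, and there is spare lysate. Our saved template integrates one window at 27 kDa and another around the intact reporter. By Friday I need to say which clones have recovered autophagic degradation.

My integration windows have to match what this reporter becomes. In ammonium chloride-treated amoebae, ATG8a can be removed while RFP and GFP remain one protein of roughly 54 kDa, with no detectable free GFP. Separating the lysate in a capillary will not change that. The saved template could integrate empty baseline and make parent, knockout and rescued clones indistinguishable.

I will reopen the traces across 20–100 kDa and work out the expected masses with our linkers. Apparent sizes can shift in capillaries, so I will also run spare lysate with anti-RFP and, if we have it, anti-ATG8a. The product should carry both fluorophores, lack ATG8a and be reduced in the knockout. The pattern rests on one construct under one treatment, so this confirmation matters.

Then I will divide the baseline-corrected anti-GFP area of RFP-GFP by the summed areas of RFP-GFP and intact reporter, near 70 kDa. A 27 kDa peak joins both parts of the fraction only if it exists and tracks autophagy.

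Among identically treated samples, rescue should move this relative index toward the parent's value. Some residual product in the knockout is plausible, since it still makes a few autolysosomes.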